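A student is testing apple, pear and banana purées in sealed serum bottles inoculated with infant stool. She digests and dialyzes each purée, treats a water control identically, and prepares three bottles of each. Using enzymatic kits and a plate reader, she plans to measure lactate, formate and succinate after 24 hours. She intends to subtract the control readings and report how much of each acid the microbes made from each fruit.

Question 1. Why might her calculation give the wrong answer?

It assumes that fruit and control bottles start alike. Acids present in fruit or released by digestion can outlast dialysis, and the control receives none of them. Her result would be off by the whole starting difference. Imagine succinate falling from 9 mM to 5 mM while the control holds at 1 mM. She would claim a gain of 4 mM where there was a loss of 4 mM.

Question 2. What should she measure and calculate?

Above all, she should sample every bottle, controls included, immediately after inoculation, centrifuge promptly, and freeze the supernatants. She should compare each fruit with the control for each acid at this point. An apple baseline cannot serve for pear.

She should sample again at about 5, 10 and 16 hours, as well as at 24, because some acids accumulate early and then disappear.

For each bottle and acid, she calculates ΔC = C(t) − C(0). The fruit's effect is its mean ΔC minus the control's mean ΔC. She reports this as a net effect, together with starting concentrations and uncertainty across bottles. Her original subtraction is adequate only if the measured starting gaps are negligible beside the effect of interest.

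Question 3. How can she verify the starting values, or recover them if she misses the first samples?

Matching replicates cannot rule out carryover, and the evidence is too sparse to supply a standard correction. She should assay each uninoculated digest, multiply by its fraction of the culture volume, and add what the medium and inoculum contribute. The total should agree with the measured baseline.

The same calculation estimates a missed baseline from stored digest or, less dependably, from a remade batch. Failing both, she should give endpoint concentrations alone, say that she cannot distinguish production from carryover, and avoid ranking the fruits by production.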